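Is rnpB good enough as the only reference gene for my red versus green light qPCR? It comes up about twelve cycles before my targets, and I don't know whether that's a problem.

It's a reasonable reference, but I wouldn't use it alone unless you've shown that it holds steady between your red and green conditions. The twelve-cycle gap is normal. It represents roughly a 4,000-fold difference, and rnpB is a very abundant RNA.

The gap only matters if it pushes either assay out of its reliable range. With rnpB at cycle 14 and targets at 26, you're fine. If it appears before about cycle 12, check that the baseline window ends at least two cycles before the curve rises. You can also dilute the cDNA 1:100 for the rnpB wells, which delays them by about 6.6 cycles. Use the same dilution for every sample and it cancels out of the fold changes.

Stability matters more, because light color can change growth rate and overall RNA composition. I'd test two additional candidates, such as secA and ppc, on at least three biological replicates per color, using equal RNA input. Your existing cDNA will do. Avoid photosynthesis and pigment genes. If the Cq differences among the references shift by less than about half a cycle between colors, normalize to the geometric mean of the best two. If one drifts, drop it, and if all three disagree, try another candidate such as rpoA.

Run a five-point dilution series for each primer pair, looking for 90 to 110 percent efficiency. Include no-RT controls, especially for the targets, since genomic DNA will affect them long before it affects rnpB. Those controls should come up at least five cycles later than the samples.

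If the experiment is finished and no cDNA remains, compare raw rnpB Cq values between colors. Flat values from equal RNA input make a tenfold target change believable, though I'd be cautious about twofold or less. For future cultures, match the lights by photon flux and harvest at similar densities so that you aren't also measuring an intensity response.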